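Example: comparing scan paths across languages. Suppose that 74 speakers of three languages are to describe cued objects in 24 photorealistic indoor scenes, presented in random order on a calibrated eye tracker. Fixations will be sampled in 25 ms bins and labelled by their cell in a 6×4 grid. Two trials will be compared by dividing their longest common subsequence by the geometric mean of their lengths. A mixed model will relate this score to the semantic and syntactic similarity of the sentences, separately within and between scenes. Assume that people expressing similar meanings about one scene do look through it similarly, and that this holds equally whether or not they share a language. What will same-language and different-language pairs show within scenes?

If I imagine getting the wrong answer despite good calibration and random ordering, I first look back to where fixations become cell labels. No tracker check would reveal that a boundary cuts a sofa in half, or that a cup and a kettle share a cell. Two people inspecting one object could then mismatch, while two inspecting different objects could match.

How bad would that have to be? To erase the relationship, cell labels would have to say almost nothing about which objects were viewed. Yet 24 cells will separate most major regions of a room, people tend to fixate near object centres, and the boundaries fall differently on objects in each of the 24 scenes. To invent a language difference, the errors would have to depend on whether two speakers share a language, although within a scene everyone has the same image and grid. I therefore expect some blurring of the slope, about equally for both kinds of pair.

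I might also suspect the order sensitivity of the score, since languages can mention objects in different sequences. But a common subsequence tolerates gaps and delays, syntax is in the model, and the premise is that similar meanings bring equally similar looking across languages. That leaves little room for a separate effect.

Within scenes, I expect gaze similarity to rise with semantic similarity for both same-language and different-language pairs, with similar slopes and little or no interaction with language match. The grid may modestly weaken both slopes, but should leave that pattern intact.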